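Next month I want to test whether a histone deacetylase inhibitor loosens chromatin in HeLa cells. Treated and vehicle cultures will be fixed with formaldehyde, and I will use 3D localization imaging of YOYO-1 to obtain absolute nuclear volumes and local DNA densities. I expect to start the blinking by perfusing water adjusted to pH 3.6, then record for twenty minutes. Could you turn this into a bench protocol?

The perfusion would change the very things you want to measure. Halfway through your recording, expect the fixed nuclei to have lost about 40% of their volume, leaving chromatin looking denser than it was. They distort much less if the acidity develops over hours, so have an enzyme generate it in the chamber.

1. For your preservation check, give some treated and vehicle cultures 10 µM EdU for 12 minutes before fixation. Afterward, attach a dye well separated spectrally from YOYO-1.
2. Permeabilize all the fixed cells and digest their RNA. Apply 12 nM YOYO-1 for 45–60 minutes and wash it off.
3. Take 3D confocal stacks of the EdU-labeled nuclei in plain PBS, saving their positions.
4. Make up PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose, and seal the samples in it immediately. Freshness is essential, since buffer that has stood around is already acidic and deforms nuclei. Do not swap in pyranose oxidase, which will not acidify or produce flashes.
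5. Wait three to five hours. Read the pH from a matching chamber, which should cross 4 near the third hour and level off around 3.7 by the fifth.
6. Image the saved nuclei again and compare volume and nearest-neighbor focus spacing. Expect about a tenth fewer detectable foci. This widens apparent spacing, so a small rise does not show swelling and may hide contraction.
7. Collect localizations at 1–2 kW/cm² near 490 nm once flashes stand apart, typically when fluorescence is down to about a fifth.

You should see dense localizations, whereas direct acid gives sparse flashes, high background and fast bleaching. The enzyme's removal of oxygen could explain that improvement.

The reduced distortion is established at confocal resolution, and finer changes remain possible. Use the slow preparation for both groups, and report the preservation check alongside your absolute volumes.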